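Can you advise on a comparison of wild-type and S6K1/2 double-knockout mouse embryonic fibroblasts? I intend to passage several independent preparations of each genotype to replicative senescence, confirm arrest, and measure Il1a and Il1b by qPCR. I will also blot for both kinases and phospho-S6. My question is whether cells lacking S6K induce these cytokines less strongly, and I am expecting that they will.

That expectation is sound. The case for caution is LY2584702 treatment of human IMR90 ER:RAS cells, where phospho-S6 drops but the cytokine transcripts barely follow. Your cells lack the kinases genetically, and genetic loss does reduce cytokine induction in senescent mouse fibroblasts.

Include early-passage cultures of both genotypes, verify that both reach senescence, and treat each embryo preparation as a biological replicate. Use the blots to confirm the knockout. Then proceed with your qPCR comparison, interpreting weaker induction in the knockout cells as a consequence of S6K loss.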